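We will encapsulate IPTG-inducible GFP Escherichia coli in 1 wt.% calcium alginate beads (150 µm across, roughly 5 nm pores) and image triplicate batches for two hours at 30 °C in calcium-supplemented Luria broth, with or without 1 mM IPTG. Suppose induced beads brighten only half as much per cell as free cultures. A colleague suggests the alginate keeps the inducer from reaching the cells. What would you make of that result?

Your colleague's idea needs the gel either to exclude IPTG, slow it greatly or soak it up. IPTG is about 238 Da and roughly 1 nm across, so it fits easily through 5 nm pores in a gel that is about 99% water. It is also uncharged, with little reason to bind alginate or calcium. Taking a rough diffusion coefficient of 500 µm² per second and a radius of 75 µm, it reaches the centre in about ten seconds. Transport would have to be hundreds of times slower to matter over two hours. The cells don't consume IPTG, and 1 mM is usually at or near saturation, so modest partitioning would change little.

The other ingredients and steps could affect the cells themselves. Gelation exposes them to calcium, washes and, depending on your method, oil or acid, after which they grow confined. A recovery lag or slower protein synthesis could plausibly halve the signal at two hours, particularly as GFP also needs time to mature. Calcium in the broth counts as a difference only if your free cultures lack it. Oxygen is needed for maturation and should cross so small a bead readily, but a dense, settled layer of beads could run short compared with a shaken culture.

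The measurement could contribute too. Dilute alginate is nearly transparent, so absorption won't cost you half the light, but cells at different depths can be out of focus and look dimmer than cells on a slide.

I would conclude that IPTG reaches the cells and induces them, and that the shortfall most likely reflects their physiological state, possibly with an imaging contribution. To locate it, give free cells the same handling, broth and aeration, then dissolve some induced beads with citrate and immediately measure both populations identically. A gap that disappears was optical, while one that persists reflects less mature GFP per cell. More IPTG is unlikely to close it.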